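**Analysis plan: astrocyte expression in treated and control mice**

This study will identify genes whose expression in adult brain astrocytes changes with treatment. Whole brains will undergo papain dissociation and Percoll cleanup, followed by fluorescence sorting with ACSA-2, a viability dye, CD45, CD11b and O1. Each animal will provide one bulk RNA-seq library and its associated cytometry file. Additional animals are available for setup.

**Population.** Libraries will be made exclusively from ACSA-2-high live singlets negative for CD45, CD11b and O1. A fluorescence-minus-one threshold alone is insufficient because ACSA-2-intermediate events survive these filters and add neuronal and endothelial transcripts. Low neuronal survival offers no assurance, as RNA can be collected without an intact cell.

**Boundary.** High and intermediate populations will be gated separately, guided by their distinct forward and side scatter. Setup animals will provide high-only, high-plus-intermediate and unsorted samples for qPCR. The gate will be tightened if either contaminant is poorly depleted, then applied uniformly.

**Quality control.** Before testing treatment effects, we will compare log2 transcripts per million for astrocytes (Aldh1l1, Slc1a2, Aqp4), neurons (Tubb3, Snap25, Syt1), endothelium (Pecam1, Tie1) and other lineages (Mog, Pdgfra, Pdgfrb). All non-astrocyte panels are expected to be very low. Where they are elevated, related findings will require independent validation.

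**Limitations.** Support for this gate is limited and gives no general contamination percentage. Weakly stained astrocytes may be missed, and setup will include checking whether treatment alters staining.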